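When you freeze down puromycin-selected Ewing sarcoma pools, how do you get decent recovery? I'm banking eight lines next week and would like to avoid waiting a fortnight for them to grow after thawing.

Freeze them dense and in log phase, and thaw them without puromycin. Ewing lines tend to struggle when sparse, so too few cells per vial is a common reason for that lost fortnight.

Finish selection, give them two or three days without drug, and feed the day before harvesting at 70 to 80% confluence. Detach gently with Accutase or brief trypsin, keeping any healthy floating clusters. Aim for over 90% viability and 3 to 5 million cells per vial in 1 mL of cold 90% FBS with 10% DMSO. CryoStor CS10 is a good alternative for serum-free cultures.

Handle two lines at a time so they don't sit in DMSO. Put them in a controlled-rate container at minus 80°C overnight, then move them to liquid nitrogen. Bank at least five vials each.

Thaw quickly at 37°C, dilute into 10 mL of warm medium, spin at 200 g for five minutes and seed a T25. Collagen or fibronectin coating helps poor attachers. Change the medium the next day, spinning down and returning viable floaters. They should usually be ready to split in three to five days, after which you can restore maintenance puromycin.

Test-thaw one vial per line before discarding the cultures. If recovery is poor, check for mycoplasma and rebank, since regrowth from a few survivors can skew a pool.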